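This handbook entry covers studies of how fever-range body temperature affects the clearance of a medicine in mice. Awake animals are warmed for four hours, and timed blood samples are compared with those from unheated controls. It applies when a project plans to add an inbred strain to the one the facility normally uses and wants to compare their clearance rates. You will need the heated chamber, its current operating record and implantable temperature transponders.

Establish the added strain's chamber setting from its body temperature before dosing. Ten-week-old C58/J males reach 39.5 °C under the skin at 33.5 °C, while C57BL/6J males require 38.5 °C. At that higher setting, C58/J mice may exceed 40 °C. An inherited setting therefore risks both harming animals and confusing a temperature difference with a clearance difference.

1. Agree a removal temperature with the veterinarian, so that the decision to take a mouse out is made in advance.
2. Fit two or three mice of the added strain, and companions of the usual strain, with transponders. Implanting at least three days ahead allows recovery.
3. Run them side by side several degrees below the established setting, at about 33.5 °C if that setting is 38.5 °C. This is the most important step. Do it even for a strain with a low resting temperature, since C58/J mice are themselves cooler at rest than C57BL/6J.
4. Take readings more often than every 20 minutes during this search, so that you catch a rapid climb. Raise the chamber only if the added strain levels off below target.
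5. If it runs hotter than the usual strain, try a separate, lower setting first, beginning at 33.5 °C for C58/J. Other strains need their own measured values.
6. Confirm that each mouse holds 39.5 ± 0.5 °C over a four-hour session, because an early reading does not show later drift.
7. Standardise care. One suitable routine is readings every 20 minutes, 0.5 ml of saline for all mice, controls included, at zero, two and four hours, and then 20 minutes each at 32 °C, 28 °C, 23 °C and room temperature.
8. Report air and body temperatures for each strain, since matching one can mean differing in the other.

Start low again after a change of sex, age, chamber or humidity. Begin dosing only when step 6 is passed.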